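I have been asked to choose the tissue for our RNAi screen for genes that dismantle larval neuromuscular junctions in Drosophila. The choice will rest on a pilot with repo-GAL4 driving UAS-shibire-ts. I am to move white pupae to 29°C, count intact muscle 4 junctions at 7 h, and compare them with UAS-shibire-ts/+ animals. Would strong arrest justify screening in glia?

I can't choose a tissue from that pair. Under these conditions, one copy of repo-GAL4 leaves at least half the junctions standing without any shibire, while UAS-only pupae look nearly normal. Most of my apparent glial effect could be baseline, and I would be building months of screening on it.

So the pilot gets a third cross from the start, repo-GAL4 to our background strain, reared and shifted alongside the others and scored blind. I'll report both controls, and count only arrest beyond the driver-only level as a reason to screen in glia.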